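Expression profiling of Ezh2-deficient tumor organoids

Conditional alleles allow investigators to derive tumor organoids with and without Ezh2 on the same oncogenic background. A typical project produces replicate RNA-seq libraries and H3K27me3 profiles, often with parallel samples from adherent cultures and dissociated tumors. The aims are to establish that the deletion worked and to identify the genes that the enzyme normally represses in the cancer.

Set expectations from evidence gathered in the same culture format. Hox genes make tempting positive controls, but in mouse lung adenocarcinoma they are derepressed in null monolayers and remain unexpressed in tumoroids and tumors. The small fraction of H3K27me3 peaks that survives in tumoroids lies mainly at promoters, including those of Hox and other master regulators. Expect the response among tissue-lineage genes that lose the mark, such as Foxp2 in lung.

Judge the knockout by EZH2 protein and global H3K27me3. Before filtering, examine absolute Hox counts, and report silent genes without interpreting their fold changes. Compare genotypes separately in each system, because whole signatures can reverse direction between them.

Next, retain genes induced in both tumoroids and sorted tumor cells (log fold change above 0.5, FDR below 0.05) whose tumoroid peaks disappear or drop at least twofold. A methylation-dependent target should be repressed by restored wild-type EZH2 but not by a catalytically inactive mutant.

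This pattern rests on one model, and medium may contribute alongside geometry. Recheck counts and peaks in other tissues, after inhibitor treatment, or after Eed or Suz12 deletion.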